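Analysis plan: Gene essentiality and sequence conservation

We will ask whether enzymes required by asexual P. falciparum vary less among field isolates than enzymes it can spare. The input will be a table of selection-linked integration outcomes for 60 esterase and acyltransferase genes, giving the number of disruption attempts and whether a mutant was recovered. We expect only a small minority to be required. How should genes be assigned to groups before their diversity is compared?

A quick split into "recovered" and "not recovered" could fill the supposedly essential group mostly with dispensable genes. Such genes can resist repeated disruption, and here they are expected to form much the larger pool. The comparison could then miss a real difference or describe only ease of targeting.

We will therefore use three classes. Dispensable genes must have a growing, verified knockout, such as a truncation before the functional region with no wild-type locus remaining. Essential genes must stop proliferation when verifiably inactivated. All others will be undetermined, regardless of the number of attempts. Transposon scores and knockdown phenotypes will occupy separate columns and will not set the class.

Undetermined genes will be checked against published verified knockouts, then queued for DiCre excision. Reclassification will require PCR confirmation, protein loss where detectable, and four cycles of growth measurement beside an uninduced control.

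Diversity will be compared between the two verified classes, with undetermined genes displayed separately. If too few essential genes are confirmed, we will postpone the test until the conditional knockouts are finished.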